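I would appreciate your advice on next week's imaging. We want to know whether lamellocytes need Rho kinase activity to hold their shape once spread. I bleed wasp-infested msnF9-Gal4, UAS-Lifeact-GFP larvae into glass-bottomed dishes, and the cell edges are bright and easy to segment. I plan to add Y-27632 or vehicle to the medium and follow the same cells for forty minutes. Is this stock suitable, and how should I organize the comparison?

Keep your stock. The choice of driver becomes a concern when it must express a hairpin. Because msnF9-Gal4 starts only as lamellocytes differentiate, existing protein may outlast the experiment, and for RNAi I would recommend Tep4-Gal4, which is active in both progenitors and lamellocytes. Your inhibitor comes from the medium and acts directly on the kinase already present. The driver only has to make the edges visible, which it does.

Use third-instar larvae, avoiding prepupae because their lamellocytes are larger and more elongated. Divide each pooled bleed between two dishes coated with 0.5 mg/ml concanavalin A, and wait an hour for spreading. Take baseline images, add drug to one dish and vehicle to the other, and film both with identical settings.

For each cell, calculate the change in area and in circularity, defined as 4π × area / perimeter², and note dorsal ruffling separately. Repeat with independent bleeds, treating each bleed as a replicate. A concentration series and a washout will help you distinguish a reversible response from cell damage.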